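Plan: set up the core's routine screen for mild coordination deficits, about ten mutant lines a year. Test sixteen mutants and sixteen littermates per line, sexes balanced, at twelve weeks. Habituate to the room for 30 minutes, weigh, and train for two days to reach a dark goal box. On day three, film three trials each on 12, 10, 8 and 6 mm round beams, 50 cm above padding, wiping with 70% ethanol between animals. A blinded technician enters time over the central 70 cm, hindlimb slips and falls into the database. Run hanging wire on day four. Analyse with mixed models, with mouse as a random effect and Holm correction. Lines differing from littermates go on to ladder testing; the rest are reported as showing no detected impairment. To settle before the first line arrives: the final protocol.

Imagine we are a slightly unsteady mouse placed on a narrow round beam. We have learned where the dark box is, and we want to reach it without falling. We could walk upright and risk slipping, or lower our belly, clamp the beam with our hindlimbs, wrap our tail around it and pull ourselves along. With the second approach, our hind feet take few proper steps, so they have few chances to slip.

What reaches the database? It shows few slips, no falls and a crossing time that may lie within the normal spread, especially as healthy mice pause to explore, though laboratories differ on whether crawling keeps pace with walking. An impaired animal could look normal or even better than its littermates, because it has stopped performing the walk we meant to measure. The camera captures that, but the technician has nowhere to enter it. Since only lines showing a difference reach the ladder, the miss would go uncorrected.

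Twelve crossings could also bring fatigue or practice effects, but each is brief, and littermates face the same sequence. Mixing beam width with order matters little when our question is about genotype. Two days of training and room habituation should limit hesitation from novelty. Ethanol evaporates quickly from a wiped beam and is shared across groups. Body weight and weakness could affect crossing, but we record weight and run hanging wire, which comes a day later and so cannot tire the mice beforehand. None of these warrants a redesign.

I would finalise the protocol with one addition, which is to score how the mouse crosses in every filmed trial. The technician should record upright walking, belly crawling, hindlimb clasping or dragging, or hanging underneath, using fixed definitions. The proportion of abnormal crossings then joins the corrected analysis and can itself send a line to ladder testing. I am fairly confident that compensation is a real risk across ten varied lines a year, though I cannot say how often it will occur, and catching it requires no extra animal testing.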